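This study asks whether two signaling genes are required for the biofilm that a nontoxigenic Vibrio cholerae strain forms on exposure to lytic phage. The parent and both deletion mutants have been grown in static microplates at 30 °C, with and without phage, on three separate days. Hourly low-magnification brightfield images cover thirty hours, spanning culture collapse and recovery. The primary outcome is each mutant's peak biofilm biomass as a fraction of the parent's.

The natural first choice would be to count every pixel darker than background, so that no biofilm is missed. Here, overcounting is the greater danger. Matrix-deficient V. cholerae can form large aggregates after lysis that are absent from the parent, and including them could erase or invert a real defect.

We will therefore run calibration plates containing our strains and a mutant lacking essential matrix polysaccharide genes, with and without phage, for all thirty hours. Images will undergo inversion, local contrast normalization, Gaussian blurring, fixed thresholding, and median filtering. We will derive an area cap that removes the infected null's aggregates while sparing mature parental colonies.

The cap will be frozen once held-out null wells score near zero and both merged parental colonies and small mutant colonies are retained. It will then apply to every well. Biomass will equal summed inverted intensity in the retained mask, with aggregates tabulated separately.

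Because the filter's support is limited to one species and one phage, we will test neighboring caps and verify the ranking with a matrix gene reporter. If object sizes overlap, matrix labeling will become the primary measurement.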